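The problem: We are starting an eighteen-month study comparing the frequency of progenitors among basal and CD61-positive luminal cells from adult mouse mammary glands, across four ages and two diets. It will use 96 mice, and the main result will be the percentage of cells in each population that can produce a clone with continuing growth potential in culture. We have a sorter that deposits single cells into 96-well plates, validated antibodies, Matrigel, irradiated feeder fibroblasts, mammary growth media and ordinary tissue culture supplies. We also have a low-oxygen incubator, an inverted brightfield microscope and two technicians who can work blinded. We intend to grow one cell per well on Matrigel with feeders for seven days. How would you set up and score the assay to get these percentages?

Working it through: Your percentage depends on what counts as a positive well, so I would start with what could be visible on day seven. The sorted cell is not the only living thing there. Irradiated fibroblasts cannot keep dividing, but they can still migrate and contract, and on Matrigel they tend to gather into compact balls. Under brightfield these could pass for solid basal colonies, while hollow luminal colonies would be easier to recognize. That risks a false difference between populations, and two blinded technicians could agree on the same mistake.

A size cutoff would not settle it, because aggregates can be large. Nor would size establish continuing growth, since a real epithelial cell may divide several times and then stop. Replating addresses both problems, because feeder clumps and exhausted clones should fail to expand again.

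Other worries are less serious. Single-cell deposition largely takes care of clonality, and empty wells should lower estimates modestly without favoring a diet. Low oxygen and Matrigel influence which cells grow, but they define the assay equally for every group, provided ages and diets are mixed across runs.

The feeders also create the opposite problem, which affects which wells get replated. If their clumps can pass for colonies, a few epithelial cells among them can pass for nothing at all. A slowly growing clone could be invisible on day seven and still meet your definition. There is no reason to assume that basal and luminal clones grow equally fast, so transferring only visible structures could turn a difference in clone size into a false difference in frequency. I cannot tell how many would be lost, and discarded wells could never tell you.

I would sort 48 single cells per population per mouse, grow them in low oxygen and record their appearance on day seven. Then harvest every well separately with dispase followed by trypsin, including those that look empty. Replate each in adherent culture with fresh feeders for a week, transferring the whole harvest for small or invisible clones and a known fraction for large ones. Carry feeder-only wells through as coded blanks.

Your percentage is the number of wells yielding secondary epithelial colonies divided by all seeded wells assayed, with the mouse as the replicate. Report colonies per positive clone separately, so that less productive progenitors are not mistaken for rarer ones.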